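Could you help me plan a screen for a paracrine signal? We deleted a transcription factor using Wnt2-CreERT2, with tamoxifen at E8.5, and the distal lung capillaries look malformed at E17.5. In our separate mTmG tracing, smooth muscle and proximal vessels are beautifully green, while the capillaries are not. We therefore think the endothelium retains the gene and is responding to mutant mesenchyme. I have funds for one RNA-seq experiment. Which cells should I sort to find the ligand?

First establish whether those capillaries really retain the gene. E8.5 Wnt2-positive progenitors do make capillary endothelium, and mTmG can miss it while labeling other descendants brightly. With this driver, the fainter R26R-EYFP can mark over ten times as many cells, although both sit at Rosa26. That estimate has a narrow basis, so check it under your dosing.

1. Mate driver heterozygotes with EYFP/mTmG mice, and include untreated pregnancies to detect leak.
2. Measure the labeled percentage of live lung cells by flow, comparing reporters within each of several litters.
3. Stain thick sections with anti-GFP, and look for labeled endomucin-positive, VWF-negative capillaries. Treat their labeled fraction as a minimum.
4. Sort capillary endothelium from your mutants and assay the deletion directly. Your floxed gene has its own recombination efficiency, which neither reporter measures.

If the endothelium carries the deletion, the defect could arise within those cells, and you should sequence them alongside mesenchyme. If deletion there is negligible, a mesenchymal ligand screen becomes a reasonable use of your funds.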